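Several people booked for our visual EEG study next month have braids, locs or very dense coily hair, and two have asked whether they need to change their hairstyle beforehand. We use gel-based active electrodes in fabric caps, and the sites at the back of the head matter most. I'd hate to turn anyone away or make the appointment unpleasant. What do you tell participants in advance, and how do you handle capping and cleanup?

I'd tell them they're welcome as they are, since you can usually get good recordings wherever an electrode can reach the scalp. Send everyone something like this:

"You don't need to remove braids or locs. We use a snug cap and washable gel, and need to reach small spots of scalp, especially at the back. Please come with dry hair and a clean scalp, without oils or heavy products. If you wear a wig, weave or thick extensions, let's talk beforehand. We're happy to book around wash day or restyling."

On the day, allow an extra 30 minutes, offer privacy, and ask before touching their hair.

- For braids and locs, use the existing partings and let the participant move the bulk away from your posterior sites. Avoid a bun at the back.
- For loose coily hair, offer flat braids or twists with partings along the electrode positions. Sharing a layout lets people do this at home.
- Have a larger cap ready, recheck its position against the landmarks, and use elastic netting to hold lifted electrodes down comfortably.
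- Start with ground and reference, then the posterior sites. Show them the blunt syringe tip, gently part the hair, and fill from the scalp upwards. Thicker gel spans gaps better, but too much causes bridging. Give it a few minutes before adding more.

If contact stays poor, concentrate on the essential channels and note any displaced or missing ones. A sewn-in weave or glued wig may block access altogether, so offer a slot between installations. A minute of eyes-closed alpha is a useful check before starting.

Afterwards, ease the cap off slowly and soften the gel with warm water before it dries. A spray bottle and blotting work well on braids and locs, where rubbing causes frizz and works residue in. Provide lint-free towels, gentle shampoo, conditioner, a wide-tooth comb for loose hair and a dryer. Some will prefer to wash at home, and do pay for the extra time.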